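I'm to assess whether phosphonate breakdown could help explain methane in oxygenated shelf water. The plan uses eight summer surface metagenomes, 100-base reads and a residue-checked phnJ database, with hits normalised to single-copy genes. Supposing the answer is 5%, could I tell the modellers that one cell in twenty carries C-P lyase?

That figure would rest on one identifier, used among far more organisms than anyone checked it against. Features that look exclusive in a small survey often turn out to be shared. Mouse geneticists meet this with Atoh1-CreERT2, which tags touch-sensing Merkel cells in skin but can tag mostly other cells in the mouth.

My unfamiliar tissue is the shelf community. Checking residues vouches for the references, but a read spanning some thirty amino acids could belong to a different protein. I'd be handing the modellers too many potential methane producers.

So no, 5% alone is a possible overestimate. Even a curated, tuned search can put phnJ about ten times above its obligate partner phnI, with an opposite trend, probably through false matches. I'll add phnI and phnM, correct for length and copies, and see whether abundances, lineages and station-to-station patterns agree. If disagreement survives restricting the counts to shared lineages, I'll send all three estimates and provisionally favour the lower, taxonomically plausible ones.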